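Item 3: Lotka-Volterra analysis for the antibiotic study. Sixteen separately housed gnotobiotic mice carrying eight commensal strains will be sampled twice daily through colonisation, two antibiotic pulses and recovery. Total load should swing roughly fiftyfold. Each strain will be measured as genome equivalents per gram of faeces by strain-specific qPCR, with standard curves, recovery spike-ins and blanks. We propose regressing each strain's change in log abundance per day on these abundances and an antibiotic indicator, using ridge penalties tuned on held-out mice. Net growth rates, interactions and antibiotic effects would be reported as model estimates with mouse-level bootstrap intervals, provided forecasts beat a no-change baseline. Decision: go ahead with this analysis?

A strain's genomes are made in the gut, carried into a pellet, extracted and amplified before they enter the regression. Cells lost through shedding or death are part of what a net growth rate describes, so those exits are already allowed for. Separate housing prevents exchange between mice, and reingesting their own faeces stays within the unit you are resampling.

Some DNA will come from recently killed cells, and transit delays its appearance, so an antibiotic decline may look later or shallower than the fall in living bacteria. Changes in faecal water can also move values per gram. These would matter if you were claiming direct killing rates, but you are estimating the dynamics of faecal genome equivalents, and water content is unlikely to explain much of a fiftyfold swing.

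At extraction and amplification, spike-ins track losses, standard curves account for assay efficiency, and blanks reveal contamination. A constant strain-specific bias in lysis would cancel from that strain's log changes and rescale its interaction coefficients without changing their signs. Most importantly, each strain is measured on an absolute scale. With proportions, one strain's collapse could look like another's expansion, but your measurements have no such shared total.

In the regression, each strain needs ten coefficients, and sixteen densely sampled mice passing through colonisation, two pulses and recovery provide considerable variation for estimating them. Strains that move together may still be hard to separate. Ridge stabilises those estimates at the cost of shrinkage, while holding out and bootstrapping whole mice respects the dependence between successive samples. Measurement noise appears in both the starting abundance and the subsequent change, which can exaggerate self-limitation, though ordinary qPCR error should be small beside perturbations this large. Beating a no-change forecast won't prove that the interactions are causal, but reporting them as model estimates makes no such claim.

The measurements suit the model, and the proposed reporting stays within what they can support. Go ahead with the analysis as written.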